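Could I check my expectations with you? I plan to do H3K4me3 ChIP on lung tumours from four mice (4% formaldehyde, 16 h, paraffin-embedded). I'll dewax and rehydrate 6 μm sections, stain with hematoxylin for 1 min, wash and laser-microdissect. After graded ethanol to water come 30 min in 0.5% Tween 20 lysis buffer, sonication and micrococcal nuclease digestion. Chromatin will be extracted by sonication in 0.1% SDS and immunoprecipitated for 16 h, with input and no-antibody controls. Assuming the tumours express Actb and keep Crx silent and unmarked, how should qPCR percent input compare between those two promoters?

The two promoters differ in more than H3K4me3. Open Actb chromatin may be digested and solubilised more readily than compact Crx chromatin, and the amplicons may amplify differently from fixed DNA. Percent input largely cancels these differences, provided the input comes from the same soluble extract and is decrosslinked alongside the IP. Nucleosome occupancy doesn't cancel, so an amplicon in Actb's nucleosome-depleted region could understate enrichment. Short amplicons just downstream of the start site avoid that.

I also considered whether 16 hours of fixation, hematoxylin and the laser could damage or mask the epitope. That wouldn't cancel either, since it lowers specific recovery without necessarily lowering background. However, it would have to remove nearly all recognition to erase the contrast between a strongly marked promoter and an unmarked one. The stain is brief, laser damage is concentrated at the cut edge, and digestion plus sonication should release usable chromatin, so reduced yield is much likelier.

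You should therefore see clearly higher percent input at Actb, roughly severalfold or more, with Crx at or near the no-antibody background. Absolute recovery may be lower than from fresh tissue, but the direction should hold.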